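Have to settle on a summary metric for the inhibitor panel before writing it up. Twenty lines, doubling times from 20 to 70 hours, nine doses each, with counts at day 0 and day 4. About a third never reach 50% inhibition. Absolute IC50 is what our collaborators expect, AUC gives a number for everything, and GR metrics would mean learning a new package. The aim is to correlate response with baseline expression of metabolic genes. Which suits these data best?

Use GR metrics, with the area over the GR curve as your main number. In four days your lines complete anywhere from 1.4 to 4.8 doublings, so the fast ones will look more sensitive by IC50 or ordinary AUC. Metabolic gene expression also tracks proliferation, so you could end up with convincing correlations that only reflect growth rate.

You already have the day 0 counts, and you don't need a package. For each dose, calculate GR = 2^(log2(treated/day 0) / log2(vehicle/day 0)) - 1. A value of 1 means no effect, 0 means stasis, and negative values mean cell loss. Integrate 1 - GR over log concentration by the trapezoid rule, using the same range for every line. The online GRcalculator will also do it.

I'd report the other measures this way:

- Give absolute IC50 in a supplementary table for your collaborators, listing unreached values as greater than the top dose. Keep it out of the correlations, since a third are missing.
- Include GRmax to distinguish slowed growth from killing.
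- Use ordinary AUC, adjusted for doubling time, if the day 0 counts prove unreliable. Check the slowest lines especially, as GR is noisiest there.

For expression, use Spearman correlations on a gene list chosen beforehand, with false discovery correction. Twenty lines will only reveal strong associations, so plot each hit to check that one lineage or outlier isn't driving it.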